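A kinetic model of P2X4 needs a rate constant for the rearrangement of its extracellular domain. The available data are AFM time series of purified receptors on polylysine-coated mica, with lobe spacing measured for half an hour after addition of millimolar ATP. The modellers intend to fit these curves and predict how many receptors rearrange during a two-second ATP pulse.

A direct fit could wrongly predict that almost none rearrange. For a simple one-step change, the responding fraction is f(t) = 1 − exp(−kt). AFM observes attached receptors, however, so k depends on both their freedom to move and the ATP available locally. Polylysine may reduce either, turning seconds into minutes. Neither effect is known well enough to correct mathematically.

It follows that attachment must be weakened experimentally. Pretreat uncoated mica for 30 minutes with 1 M KCl in 10 mM Tris-HCl, pH 8.0. Rinse into calcium-free imaging buffer, adsorb the receptors, and photolyse 200 µM caged ATP with calibrated yield while recording two frames per second.

Weak attachment lets particles shift and rotate, but the flash gives them a common time zero. Centre and align them, then calculate A(t) = [I₁(t) + … + Iₙ(t)]/n, where each I is one particle's image. Ten particles reduce independent noise about threefold. Fit the spacing in these averages, treating unresolved rates as lower bounds.

Because pH and ATP delivery could also affect timing, check against a supported bilayer under matched conditions.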